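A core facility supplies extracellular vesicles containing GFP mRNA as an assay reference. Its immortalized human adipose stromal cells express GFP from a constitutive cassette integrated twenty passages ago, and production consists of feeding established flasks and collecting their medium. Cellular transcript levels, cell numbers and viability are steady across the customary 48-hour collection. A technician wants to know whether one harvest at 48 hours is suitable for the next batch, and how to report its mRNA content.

Harvest once at 48 hours as usual, and report transcript copies divided by particle number.

This follows from how the medium fills. Suppose cells release r particles per hour, averaging c copies each. Neglecting losses, after T hours there are N = rT particles and M = crT copies. Thus M/N = c. While r and c hold steady, waiting increases yield without reducing loading.

That reasoning fails just after plasmid nanoelectroporation, when the cells are responding to a pulse. Vesicle mRNA can then peak near 8 hours and fall while particles keep coming, so the stopping time has to be found from early fractions. These cells, however, express a long-integrated cassette and receive no pulse during production. There is no poration response to catch, and no reason to borrow its short window.

Isolate the small vesicles by size exclusion, count them, and quantify DNase-treated RNA against a synthetic mRNA curve. Include the routine control without reverse transcriptase, and release the batch if it passes the normal quality checks.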